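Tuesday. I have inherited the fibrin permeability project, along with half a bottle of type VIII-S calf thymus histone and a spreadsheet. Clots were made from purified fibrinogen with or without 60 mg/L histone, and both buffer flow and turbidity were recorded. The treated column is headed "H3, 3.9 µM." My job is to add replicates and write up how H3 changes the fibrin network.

That 3.9 is just 60 divided by 15.3, so someone counted the whole powder as H3. But this fraction is named for its arginine content, and I should expect chiefly H4 and H2 variants. If H3 were a tenth of it, the dose would be 0.39 µM, and the remaining protein could explain any effect.

So I'll order recombinant H3 for the actual question. The old column becomes "mixed core histones, 60 mg/L," plus the lot number.

My expectation rests on slim evidence, so this bottle needs measuring. I'll request tryptic LC-MS/MS with family totals and no double counting of shared peptides. I won't blame the digest if H3 is scarce. Still, its small peptides can be undercounted, so I'll also run a quantitative blot with purified standards. Then I can calculate H3 in µM as 60f/15.3, using the measured mass fraction f.

Could the clots identify the material instead? No, its effects on turbidity and fiber width vary too much. Any claim about thickness will need electron micrographs of treated and untreated clots.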